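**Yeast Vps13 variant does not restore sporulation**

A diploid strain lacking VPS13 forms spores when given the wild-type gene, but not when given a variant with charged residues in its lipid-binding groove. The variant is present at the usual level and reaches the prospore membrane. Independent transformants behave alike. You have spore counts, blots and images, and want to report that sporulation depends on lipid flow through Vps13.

**Possible causes:** The variant may transfer lipid poorly, tether membranes poorly, or both. Reaching one membrane does not demonstrate holding a second. Some ATG2A transfer mutants reportedly lose tethering too, although that evidence is slight and may not extend to Vps13.

**Check:** Titrate purified variant and wild type, measuring fluorescent liposome capture by bead-bound membranes against a protein-free control. Assay transfer under matching conditions.

**Resolution:** Attribute the phenotype to transfer only if transfer falls while capture stays normal. Otherwise, report that sporulation needs these residues and that defective tethering remains a possible explanation.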